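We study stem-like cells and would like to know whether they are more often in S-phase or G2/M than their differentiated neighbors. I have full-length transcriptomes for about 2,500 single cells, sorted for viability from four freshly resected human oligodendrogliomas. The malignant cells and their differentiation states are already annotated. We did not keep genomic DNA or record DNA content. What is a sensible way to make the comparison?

Your RNA data are sufficient for this question. Missing DNA measurements would matter if you were staging cells poorly represented by the standard markers, such as an S-phase fraction of mouse embryonic stem cells. There, Seurat can call the majority G1, and progression markers should be derived against genome replication in the same cells. Although your cells are described as stem-like, they come from human tumors, the kind of material on which the default lists were built. That mismatch is absent, and you only need broad phase assignments.

Log-normalize the malignant cells and run CellCycleScoring on them together, using the supplied S and G2/M genes. Within each tumor, calculate the share of stem-like cells assigned to either phase, and do the same for differentiated cells. Compare these paired shares, treating the four patients as your replicates.

Make sure your stemness signature contains no cell-cycle genes, which would make the comparison circular. Finally, view a marker heatmap to confirm that cells called cycling express several phase genes together, and report the labels in the ordinary way.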